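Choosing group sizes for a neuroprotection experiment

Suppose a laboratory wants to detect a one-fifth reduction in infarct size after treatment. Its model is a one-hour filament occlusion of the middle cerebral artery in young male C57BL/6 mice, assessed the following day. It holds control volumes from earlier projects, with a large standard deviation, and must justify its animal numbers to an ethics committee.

Required numbers rise with variance, so first remove the variance that surgery creates. Conventional technique closes the common carotid. About half of C57BL/6 mice lack a basilar supply to the posterior cerebral artery, and closure can give them hippocampal and thalamic infarcts that roughly double lesion size. Old control data may therefore mix two different injuries.

Run a fresh pilot that combines an open carotid, a short coating to spare the posterior artery's origin, and a pterygopalatine tie to restrict collateral flow. Use approved anesthesia and analgesia.

1. Loop a suture around the hyoid tip at the stylohyoid attachment and draw it gently rostrally.
2. Tie and cut the occipital artery. Move the posterior digastric belly laterally to reveal the pterygopalatine artery, avoiding nearby nerves.
3. Divide the external carotid between two distal ligatures.
4. Tie the pterygopalatine artery releasably.
5. Tension the stump sutures to control bleeding, and introduce a filament with a 1.5 mm coating, 0.23 mm in diameter for 20–26 g mice.
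6. Advance until Doppler flow plunges, then secure it at the stump. Neither the common nor the internal carotid is tied or clipped. Unless the fall exceeds 80%, recheck the filament and tie.
7. At 60 minutes, remove the filament, close the stump, and free the pterygopalatine artery.

At 24 hours, inspect posterior sections, because Doppler cannot exclude damage there. If you find any, review coating length and carotid patency. Calculate corrected infarct percentage as 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume.

For 80% power at two-sided 5% significance, each group needs approximately 16 × (SD/difference)² mice. Here the difference is one-fifth of the pilot mean. Allow extra for losses and for uncertainty in the SD.

The technique has thin support and mixed results across laboratories, so rely on your own pilot. Revalidate for females or other strains, sizes, or durations.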